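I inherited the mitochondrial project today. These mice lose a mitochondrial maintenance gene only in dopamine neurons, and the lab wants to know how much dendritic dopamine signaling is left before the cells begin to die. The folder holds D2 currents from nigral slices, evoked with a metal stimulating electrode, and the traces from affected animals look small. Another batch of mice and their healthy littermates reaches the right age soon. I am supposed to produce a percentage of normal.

My default would be to divide affected by healthy amplitudes, but that credits dopamine neurons with everything the electrode evokes. Norepinephrine fibers run through this tissue too, their transmitter acts on D2 receptors, and they still have the gene. An input I could overlook in a littermate might be half of these small traces. Normalizing to an agonist response won't help, since the receptors are shared.

So I need fresh recordings from both groups. Stimulating once a minute, I'll average three stable peaks, wash in 1 µM UK14,304 for roughly eight minutes to quiet those fibers through their α2 autoreceptors, and average three more. Eight minutes of 1 µM idazoxan comes last. I especially want to see recovery, because unhealthy cells might simply run down.

My answer will be 100 times the affected mean over the littermate mean, both in UK14,304 and averaged by mouse first. I'll show the raw ratio beside it.

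I have no evidence on the size of this input in our model. If it really is spared, both groups should lose similar picoamperes, with the affected mice losing a larger share.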